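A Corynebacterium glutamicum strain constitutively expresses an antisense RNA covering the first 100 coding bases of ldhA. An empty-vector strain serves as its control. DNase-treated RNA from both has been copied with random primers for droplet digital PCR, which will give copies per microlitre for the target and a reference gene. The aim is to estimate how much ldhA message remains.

Place one primer inside the targeted stretch, near +20, and one beyond it, near +180.

Droplets score any template carrying both sites. Let U be uncut message, D surviving downstream fragments, and A antisense plus residual plasmid. An internal pair counts at least U + A. A downstream pair counts U + D, which stays flat if U merely becomes D. The straddling pair counts U. Hence:

Fraction remaining = (straddling/reference copies with antisense) ÷ (straddling/reference copies in the control).

Evidence that fragments persist is limited and mixed, so check by running a downstream pair too.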